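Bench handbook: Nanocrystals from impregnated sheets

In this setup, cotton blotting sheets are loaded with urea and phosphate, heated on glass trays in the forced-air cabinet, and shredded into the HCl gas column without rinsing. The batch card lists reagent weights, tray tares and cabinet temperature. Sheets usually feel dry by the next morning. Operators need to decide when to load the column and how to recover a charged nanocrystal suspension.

Passing a sheet because it is dry and white can ruin the batch. Undercured material turns irreversibly black almost as soon as HCl reaches it, even at room temperature. Leftover urea or its decomposition products are the likely cause.

1. Combine anhydroglucose units, phosphoric acid, monosodium phosphate and urea in water at about 1:0.5:0.5:4.7 by moles. Record the dry solids on each tray, excluding hydration water, because this is your reference mass.

2. Heat at 105 °C with the exhaust open, reserving 72 hours. Water leaves early, but urea and its labile products take two to three days. A hotter cabinet saves time but degrades more cellulose.

3. Weigh the trays periodically and plot net mass over initial dry solids. Continue past the straight decline until the plot almost flattens, slightly above 1 − (urea mass / initial dry solids), or roughly one half. This is the deciding step, since the timings come from one formulation and sheets may differ. Then stop, because further ammonia loss acidifies and browns the material. A lightly tanned surface is acceptable.

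4. Blend the sheets and let them absorb room moisture. About 6% suffices for hydrolysis.

5. Expose a small portion first, since nobody has established how much residue is tolerable. If it blackens, return the remainder to the cabinet.

6. Apply HCl at about 1.1 bar for four hours in the fume hood. Allow for retention of 0.17–0.30 g per gram of cellulose, against 0.07–0.08 g for plain cellulose, because phosphate consumes acid. Any tan should deepen only slightly.

7. Purge the gas, suspend the solid and neutralize to pH 6.5. For titration, displace ammonium counterions with 1 M HCl. Wash to below 50 µS/cm to clear salts, then microfluidize to separate the crystals.

8. Compare titration with elemental phosphorus analysis, because high charge makes endpoints indistinct.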